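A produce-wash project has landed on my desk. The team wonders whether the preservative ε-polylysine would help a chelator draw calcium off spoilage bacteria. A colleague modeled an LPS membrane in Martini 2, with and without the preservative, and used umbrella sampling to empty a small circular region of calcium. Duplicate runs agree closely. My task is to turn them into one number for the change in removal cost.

Subtracting the endpoints would be quick, but those are the windows I should trust least. Calcium-starved LPS headgroups can solidify in this force field, water included. If polylysine shifts that transition as colistin does, I might subtract a fluid patch from a solid one and get the wrong sign. Matching duplicates could simply have solidified twice.

I need three things first:

- I need an unrestrained, preservative-free trajectory to show me normal motion.
- I need each window's mean lipid A phosphate RMSF, calculated per bead as √⟨|x − ⟨x⟩|²⟩ over the final microsecond.
- I need in-plane density images of calcium, sugars and interfacial water, each averaged over that period.

Where RMSF sinks and the water turns from haze into points, I'll label the window frozen. My number will cover only depletion that both systems reach while still moving. Without a shared range, or if the extra cost tracks solidification, I can't supply one.

Extending this concern to polylysine is my guess, and some ordering could be real. All-atom runs of both systems, examined the same way, would help decide.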